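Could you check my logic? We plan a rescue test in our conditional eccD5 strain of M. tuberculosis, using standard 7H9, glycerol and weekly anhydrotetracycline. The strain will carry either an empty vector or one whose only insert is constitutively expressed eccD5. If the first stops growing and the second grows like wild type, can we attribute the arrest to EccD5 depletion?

With any rescue, I first ask whether the fix also exposes weakened cells to their surroundings, because normal medium ingredients can then become harmful. Rescue of this strain by MspA has that problem. The zinc in 7H9 inhibits it, as does the copper, probably after entering through the porin, so both must be omitted, although iron can stay.

That effect depends on an added porin, and neither of your constructs supplies one. You are simply replacing the depleted protein. So yes, that result would show that the arrest comes from losing EccD5, rather than from the drug or an effect on neighbouring genes. Use standard 7H9 as planned.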